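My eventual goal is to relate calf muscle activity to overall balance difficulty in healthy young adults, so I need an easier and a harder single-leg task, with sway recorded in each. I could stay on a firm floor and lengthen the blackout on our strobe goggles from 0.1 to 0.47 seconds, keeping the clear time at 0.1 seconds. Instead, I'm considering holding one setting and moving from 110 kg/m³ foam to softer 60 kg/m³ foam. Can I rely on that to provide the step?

Turning up the goggles is the usual first choice, but the longer blackout, which also slows the flicker, can add no sway on a firm floor. The reason is unknown. Unchanged muscle activity could then be misread as insensitivity to difficulty when the tasks were equally hard.

Yes, you can rely on the foam, because that move to a softer pad does raise overall difficulty. Hold one strobe setting, report its occlusion and frequency, and counterbalance the pads where safe. Record sway and failures, and compare muscle activity across the two pads.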